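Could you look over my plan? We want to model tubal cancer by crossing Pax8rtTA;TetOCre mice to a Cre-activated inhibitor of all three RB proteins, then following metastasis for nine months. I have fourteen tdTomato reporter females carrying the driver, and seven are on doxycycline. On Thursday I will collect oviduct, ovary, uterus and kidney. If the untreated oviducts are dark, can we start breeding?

Checking the target and other Pax8 organs is customary, but it misses this line's leak: thymic epithelium recombines without doxycycline, even when the oviduct stays dark. RB family inactivation there can enlarge the thymus enough to kill within roughly two months. Choose tissues by where your mutation could do harm, too.

On Thursday, add the thymus, especially from untreated females. Stain sections for keratin and score the fraction of epithelial cells expressing tdTomato. If you find labeling, pilot the cancer genotype with and without doxycycline, comparing breathing, thymus weight and histology with Cre-negative littermates.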